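Platelets left in plasma inflate readings of the lipid sphingosine 1-phosphate, so blood is spun to remove them. A long, hard spin nudges the reading up again, however, possibly by squeezing the lipid from red cells. More force can introduce a fault of its own.

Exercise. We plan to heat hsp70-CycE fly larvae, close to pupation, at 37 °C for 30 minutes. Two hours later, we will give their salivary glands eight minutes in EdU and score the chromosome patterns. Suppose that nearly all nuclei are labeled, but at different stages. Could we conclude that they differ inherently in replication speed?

Solution. The inference treats a forceful preparation as neutral, when such treatments can leave their own mark on the measurement. The shock, like the spin, does a necessary job, and the spread of stages may be its unwanted addition, like the extra lipid. Nuclei that merely started at different times would be credited with different speeds.

So we could not. In these glands, 37 °C makes entry late and ragged, probably because transcription shuts down and restarts unevenly. Repeat with 30 minutes at 35 °C, which brings nuclei in over about 20 minutes. Keep the late larvae, since their own replication is mostly over, and dissect after 70–90 minutes at room temperature. Confirm that nearly all nuclei show early patterns by 90 minutes before comparing their progress.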